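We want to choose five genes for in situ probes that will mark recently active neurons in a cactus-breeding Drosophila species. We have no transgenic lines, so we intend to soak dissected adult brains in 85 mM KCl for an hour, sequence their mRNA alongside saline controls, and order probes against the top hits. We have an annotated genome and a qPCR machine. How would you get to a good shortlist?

Ranking hits after the customary hour could leave you buying probes for stress genes. That timing suits optogenetic or thermogenetic firing, but in KCl-treated adult melanogaster brains it yields mostly stress genes and merely doubles hr38 and sr. Ninety minutes gives more genes and larger changes, though weaker marker responses than those methods give in living flies.

Your species' timing may differ, so first measure both orthologs by qPCR at 0, 60 and 90 minutes in KCl and saline. Once you see induction over saline, choose 90 unless 60 is equally strong, then sequence and rank your candidates.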